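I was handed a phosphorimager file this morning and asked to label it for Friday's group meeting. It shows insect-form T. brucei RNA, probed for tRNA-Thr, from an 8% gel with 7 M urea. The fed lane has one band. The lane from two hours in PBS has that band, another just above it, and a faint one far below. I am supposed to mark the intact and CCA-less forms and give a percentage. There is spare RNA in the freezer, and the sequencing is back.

My first instinct is to look beneath the mature band for something three nucleotides shorter, and to dismiss the upper one as precursor. That would mislead me here. Tailless tRNA-Thr from these starved cells runs above intact tRNA on this gel, so the new upper band is my leading candidate. Position cannot prove it, though. I need evidence about its 3′ end.

I will deacylate some spare RNA and set up a splint ligation that requires a complete tail. If I am right, the lower member of the pair will shift and the upper will stay. The alkali-treated, unligated control will also tell me whether charging explains the upper band, and I can reprobe for leader and trailer.

Next I will check that tailless reads increase with starvation, making sure the aligner has not clipped off the unencoded tails. I also need a refed sample, in which the upper band should disappear.

If all that agrees, my percentage is 100 × upper/(upper + lower). The distant faint band is probably the 3′ half and stays out of the sum. Until then, my labels are provisional.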